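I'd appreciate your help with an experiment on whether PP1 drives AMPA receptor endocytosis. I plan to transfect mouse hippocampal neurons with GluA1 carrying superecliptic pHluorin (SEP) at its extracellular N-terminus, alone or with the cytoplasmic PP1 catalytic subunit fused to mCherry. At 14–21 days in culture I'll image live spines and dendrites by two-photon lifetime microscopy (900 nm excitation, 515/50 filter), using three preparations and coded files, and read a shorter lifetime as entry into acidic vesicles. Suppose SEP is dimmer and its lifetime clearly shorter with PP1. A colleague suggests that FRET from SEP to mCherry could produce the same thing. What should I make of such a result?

Read it as evidence that PP1 shifts GluA1 into acidic compartments, as expected if it drives endocytosis. FRET is not a credible explanation with these constructs.

SEP and mCherry can act as a FRET pair, but transfer is half-maximal at roughly 5 nm and falls with the sixth power of distance. SEP sits on the receptor's large extracellular domain, whereas mCherry is in the cytoplasm. That domain and the membrane keep them roughly 15 nm apart or more, giving well under 1% transfer even if PP1 binds the receptor's tail. After internalisation, SEP faces the vesicle lumen, so the separation persists. So little transfer could not clearly dim SEP or shorten its lifetime.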